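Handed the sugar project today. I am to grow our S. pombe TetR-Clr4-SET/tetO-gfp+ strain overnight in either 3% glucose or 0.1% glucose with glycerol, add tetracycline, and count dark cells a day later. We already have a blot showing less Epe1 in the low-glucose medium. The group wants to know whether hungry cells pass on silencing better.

I cannot treat this as a mild epe1Δ. Low glucose can weaken this reporter's silencing before release, even while increasing spreading at a native boundary. Evidence is limited, so I will first overlay both untreated distributions with an unsilenced control, gating at the 99th percentile of GFP-negative cells. If they match, I will divide final by initial off fraction and compare by doublings, since slow division exaggerates persistence. If they differ, I will report defective initial silencing and leave inheritance unresolved. No ratio can give those cultures the same starting chromatin.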